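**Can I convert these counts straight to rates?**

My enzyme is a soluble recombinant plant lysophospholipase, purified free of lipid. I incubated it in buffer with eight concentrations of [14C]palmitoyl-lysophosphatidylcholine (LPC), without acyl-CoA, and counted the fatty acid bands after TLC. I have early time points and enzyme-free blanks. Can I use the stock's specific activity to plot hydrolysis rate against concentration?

**Best answer:** Yes, you can. Trouble arises when you ask how membranes divide LPC between competing reactions. Membranes bring their own LPC, which dilutes the label, and dosing far above that pool may favour hydrolysis over transacylation.

Your enzyme is free of lipid, so there is no pool to match and nothing to dilute the stock. Subtract the blanks, divide fatty acid counts by stock counts per nmol, and take the initial slope against time. Divide by the mass of protein and plot that rate against LPC concentration, as you intended.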